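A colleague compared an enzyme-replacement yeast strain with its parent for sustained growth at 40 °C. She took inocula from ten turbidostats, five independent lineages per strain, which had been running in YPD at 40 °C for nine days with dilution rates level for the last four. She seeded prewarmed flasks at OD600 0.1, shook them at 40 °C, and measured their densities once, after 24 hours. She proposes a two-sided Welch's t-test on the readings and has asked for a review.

A single batch can mislead when the cells have just left their normal temperature. A benefit may then be undetectable for a day or two, possibly because both strains still carry enzymes and lipids made at 30 °C. In that case, one would reset the cultures to OD600 0.1 daily for about seven hot passages and compare them after growth had stabilised.

Her cells, however, had already been dividing at 40 °C for nine days, and their growth was steady. Anything made at a cooler temperature had long since been diluted away, and moving them into prewarmed flasks introduced no temperature shift. Another week of transfers would repeat what the turbidostats had already done.

She should go ahead as proposed. Each lineage supplies one density, giving five values per strain for the two-sided Welch's t-test. She should show all ten points and report the difference in means with its confidence interval. The result can be read at face value as a comparison of 24-hour density in cells accustomed to 40 °C.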